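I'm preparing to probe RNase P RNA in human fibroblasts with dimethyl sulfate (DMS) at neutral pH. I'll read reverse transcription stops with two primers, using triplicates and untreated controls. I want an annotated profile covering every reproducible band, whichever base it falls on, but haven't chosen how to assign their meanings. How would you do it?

Start from the fact that you're using one measurement to annotate residues known only by sequence. Reactivity depends on what a residue is as well as where it sits, and sequence can conceal a modification.

A and C bands can be read as accessibility. A reactive U, though, may be pseudouridine, so a structural label could claim too much. The evidence is thin and varies among labs, so check each site.

Plot U and G separately, and mark reactive uridines as candidates. Expose about 30 micrograms of DMS-free RNA to the carbodiimide CMCT at 0.17 M, in denaturing buffer near pH 9, for 10 minutes at 37 °C. Precipitate, then give it four hours at pH 10.4 and 37 °C. Annotate candidates with CMCT-dependent stops as probable pseudouridines, and leave positions with strong natural stops unassigned.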